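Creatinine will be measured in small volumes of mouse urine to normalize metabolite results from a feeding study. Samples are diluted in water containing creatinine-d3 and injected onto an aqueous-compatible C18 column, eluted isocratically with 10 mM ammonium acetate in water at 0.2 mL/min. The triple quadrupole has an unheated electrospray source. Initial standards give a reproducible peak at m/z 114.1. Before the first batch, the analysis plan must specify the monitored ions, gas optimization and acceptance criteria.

Small polar nitrogen bases on unheated sources can lose their [M+H]⁺ signal to an adduct 41 units heavier when the eluent is rich in acetonitrile, particularly at high nebulizer and pump flows. Our diluent and mobile phase are entirely aqueous, so that route is unavailable. Routine development on protonated creatinine is appropriate.

We will monitor 114.1 → 44.1 for quantification, 114.1 → 86.1 for confirmation and 117.1 → 47.1 for the internal standard. Collision energies will be optimized first. Nebulizing gas will then be raised in steps during repeated injections of diluted urine, and we will adopt the setting with the best stable signal-to-noise ratio. Drying conditions will be chosen likewise and held constant thereafter.

Concentrations will be read from a curve of analyte-to-standard area ratios and corrected for dilution. Spiked and serially diluted pooled urine will be used to check for matrix effects. Replicates of the lowest calibrator must average within 20% of nominal, with a CV no higher than 20%. Each batch will include blanks and controls, and samples above the curve will be diluted further and rerun.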